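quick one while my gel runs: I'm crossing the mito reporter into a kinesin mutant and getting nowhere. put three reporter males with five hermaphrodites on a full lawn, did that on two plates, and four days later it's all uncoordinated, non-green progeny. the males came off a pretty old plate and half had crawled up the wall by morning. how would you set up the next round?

Use young males, more of them, and a much smaller lawn. Those uncoordinated, non-green worms are self progeny, and old males on a full lawn probably never mated.

Pick L4 reporter males from a healthy, fed plate today and let them mature overnight. Tomorrow, put 10 to 12 with three or four late L4 or very young adult mutant hermaphrodites on a dried 10 µL spot of OP50 in the middle of the plate, which keeps everyone together. Set up three plates at 20 °C, carrying over as little bacteria as possible. After 24 to 48 hours, move each mother to her own plate.

Three or four days later, plenty of green males will tell you which matings worked. Single out green, normally moving L4 hermaphrodites, assuming the mutation is recessive, then pick green Uncs in the F2. For an integrated reporter, keep lines whose progeny are all green.

If you're short of males, cross the remaining ones to reporter hermaphrodites, or heat shock reporter L4s at 30 °C for five to six hours and look among their progeny.

As insurance, cross N2 males to reporter hermaphrodites today. Their green sons often mate better than homozygous reporter males, so you can use them if this round fails, remembering that only about half their cross progeny will be green.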